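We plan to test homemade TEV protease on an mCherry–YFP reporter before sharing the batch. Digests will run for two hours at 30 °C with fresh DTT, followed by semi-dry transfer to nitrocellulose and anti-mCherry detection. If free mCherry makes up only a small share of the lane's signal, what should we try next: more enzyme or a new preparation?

**Best answer:** Oxidised enzyme is the usual suspect, but your fresh DTT makes that unlikely. Look instead at the score, which compares signals from two different molecules. Whenever one is detected less efficiently, it seems scarcer than it is. Here those molecules are product and substrate, so a weakly detected product could make you discard good protease.

Free mCherry can be badly under-detected relative to its parent fusion, giving cleavage estimates five to nine times below those from the YFP half. The evidence is limited, and poor transfer is only a proposed explanation.

Before changing the enzyme, blot the same digests with anti-GFP, which recognises YFP, and calculate the cleaved fraction separately for each antibody. Disagreement reveals bias, though agreement could mean that similarly sized fragments are being lost alike. So also measure FRET loss in solution, scaled between uncut and fully cut reporter. Add enzyme or remake the batch only if these measurements also show poor cutting.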